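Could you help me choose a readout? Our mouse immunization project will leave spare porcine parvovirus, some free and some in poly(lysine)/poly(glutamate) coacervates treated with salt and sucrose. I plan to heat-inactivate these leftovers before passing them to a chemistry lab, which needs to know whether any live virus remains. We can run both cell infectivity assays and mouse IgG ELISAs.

A positive IgG result could be mistaken for surviving virus, because heated free virus without measurable infectivity still raises antibodies. Serology matters when choosing a vaccine formulation, since coacervate-derived parvovirus given with alum raises less IgG despite being infectious. You are checking inactivation, so use the cell assay.

Inoculate susceptible cells with heated samples, alongside unheated and virus-free controls. Spike a separate heated portion with live virus to confirm that the mixture permits detection, and use dilutions the cells tolerate. Base the transfer on a negative infectivity result with valid controls, stating the detection limit.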